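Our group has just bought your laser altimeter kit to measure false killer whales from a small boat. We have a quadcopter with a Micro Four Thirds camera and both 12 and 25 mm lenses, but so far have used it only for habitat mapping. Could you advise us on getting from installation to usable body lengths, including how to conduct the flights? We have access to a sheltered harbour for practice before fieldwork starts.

Mount the laser with a clear downward view, record its offset from the camera, and confirm it logs range and tilt. Calibrate and use the 25 mm lens, keeping the 12 mm for groups. Photograph a GPS clock each flight for synchronisation.

In the harbour, photograph a floating 4 m pole in several separate hovers each at 25, 35, 45 and 50 m, aiming for errors within 2%. Practise boat recoveries too.

Over whales, start at 40 to 50 m, permit allowing, and adjust to where your pole lengths scattered least. Height error over water can be several times the laser's specification, and flying lower makes it a larger percentage of every length. With the camera straight down, shoot bursts at 1/1000 s or faster, and land with 30% battery.

Remove spurious laser readings first. Length is pixel length times tilt-corrected height times sensor width, divided by both focal length and image width in pixels. Average three to five frames showing the whale centred, straight and at the surface, and rephotograph the pole daily.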